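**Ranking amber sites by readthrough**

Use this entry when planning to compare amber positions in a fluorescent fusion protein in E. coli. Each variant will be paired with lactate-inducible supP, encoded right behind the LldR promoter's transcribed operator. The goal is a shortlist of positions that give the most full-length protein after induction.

1. Revise the suppressor cassette first. Although RNase P removes natural leaders, this direct junction can inactivate supP, leaving you to rank background.
2. Preserve the operator positions, because repression depends on them.
3. Add a hammerhead ribozyme between operator and tRNA, because this recovers suppression. A natural leader there is an unproven alternative.
4. Make its 5′ arm complementary to supP's first bases, so that it cuts exactly where the tRNA begins.
5. Rank all variants with this cassette, so that each receives active suppressor.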